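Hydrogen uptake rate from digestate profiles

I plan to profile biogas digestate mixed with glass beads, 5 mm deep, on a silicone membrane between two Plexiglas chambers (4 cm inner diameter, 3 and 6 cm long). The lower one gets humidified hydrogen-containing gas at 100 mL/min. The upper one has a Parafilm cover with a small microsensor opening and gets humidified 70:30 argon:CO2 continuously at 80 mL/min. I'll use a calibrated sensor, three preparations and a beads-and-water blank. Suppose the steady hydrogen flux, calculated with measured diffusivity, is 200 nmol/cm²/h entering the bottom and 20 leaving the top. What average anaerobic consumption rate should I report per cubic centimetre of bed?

At steady state, the hydrogen consumed is the difference between what enters and what leaves, which is 200 − 20 = 180 nmol/cm²/h. Dividing by the bed depth of 0.5 cm gives the average per unit volume, however the activity is distributed with depth.

Calling that rate anaerobic assumes that air entering through the Parafilm or sensor opening does not support appreciable hydrogen oxidation. The upper chamber holds at most about 75 mL, so 80 mL/min replaces its volume roughly every minute or faster. Gas flowing out through the small opening opposes entry of air, and the slow permeation through the film is continuously swept away. Accounting for even a tenth of the uptake would require 9 nmol O₂/cm²/h. Even a generous 100 ppm of oxygen in the headspace would dissolve to only about 0.1 μM, delivering roughly 1 nmol/cm²/h or less across the top 0.1 mm of the bed. Oxygen is therefore too scarce to affect the result.

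The beads-and-water blank should show a straight profile with equal fluxes at both faces. No porosity correction is needed for fluxes expressed per total bed area, since you want the rate per volume of bed, including beads.

Report 180 ÷ 0.5 = **360 nmol H₂ per cm³ of bed per hour**, with the spread among your three preparations.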